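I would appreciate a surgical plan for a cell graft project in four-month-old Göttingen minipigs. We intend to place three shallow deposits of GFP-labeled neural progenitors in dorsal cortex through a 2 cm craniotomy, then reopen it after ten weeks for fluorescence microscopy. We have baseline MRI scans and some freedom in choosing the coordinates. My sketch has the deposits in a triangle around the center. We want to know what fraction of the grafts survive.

The most important change is to replace the triangle with a front-to-back row in the medial half of the opening. A growing pig's skull thickens and remodels while its brain changes little in size and tilts relative to the bone. Lateral cortex can be covered by ten weeks, so you could score a living graft as lost. This pattern rests on qualitative observations over the rostral gyrus of young male Yucatans, so confirm its direction in your first animals.

1. Position the craniotomy so that the intended cortex lies medially within it, keeping clear of the sagittal sinus and its veins.

2. Protect the surface, since healing dura adheres to cortex. Tilt the table 30–45 degrees head-up and lower end-tidal CO2 to 33–35 mmHg to make room. Slide a flat, transparent silicone (PDMS) disk 5–10 mm under the dural edges and glue it to the dura. Loose disks migrate, and sutures tear through.

3. Inject the row through the disk, having checked on the bench that your cell delivery needle passes cleanly. Leave clearance for the objective. Photograph the deposits against the vessels and measure their distances from the rim.

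4. Line the hole with a rigid polypropylene ring to limit ingrowth, keeping it separate from the disk. Close the skin over everything, because pigs rub their heads.

5. At reopening, match the vessels and image the most medial deposits first. If the whole field is opaque, look for a membrane beneath the disk, remove it, and replace the disk.

6. Before counting any graft as lost, follow its vessels to the rim, extend the hole laterally, resecure the disk, and check for fluorescence.

7. Repeat the rim measurements. No safe margin in millimeters is known, so let these values set the offset for later animals.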